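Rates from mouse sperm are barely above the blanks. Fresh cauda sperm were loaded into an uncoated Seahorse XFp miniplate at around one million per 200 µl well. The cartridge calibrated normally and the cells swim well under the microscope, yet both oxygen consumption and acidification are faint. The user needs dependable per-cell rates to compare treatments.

The likely cause is that only 1% of suspended sperm occupy the 2 µl measuring chamber. Increase the load to about 8 × 10⁶ per well. Attachment is unnecessary, and this density supports stable rates because oxygen recovers between readings. Mix for two minutes, wait for one and measure for three. Strains may differ, so verify recovery in the raw oxygen trace and extend mixing if needed.

Count a mixed sample after the run, and divide rates by (sperm per µl × 2 µl). Whole-well counts underestimate per-cell rates about 100-fold.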